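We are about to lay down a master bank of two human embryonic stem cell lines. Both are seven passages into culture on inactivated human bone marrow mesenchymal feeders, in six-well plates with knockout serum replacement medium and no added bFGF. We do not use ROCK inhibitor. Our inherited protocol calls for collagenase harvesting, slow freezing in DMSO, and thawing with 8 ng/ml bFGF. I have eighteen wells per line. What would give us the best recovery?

I would make two changes: freeze Accutase single cells, and drop bFGF from the thaw. Your protocol protects clumps to avoid the death of isolated cells, yet on human mesenchymal feeders without bFGF, clumps can return fewer colonies overall. Supplementing then suppresses single-cell recovery, increasingly so at higher doses.

After a PBS rinse, give each well 1 ml of Accutase at 37°C until the colonies come apart easily, starting with about nine minutes. Triturate gently, dilute in 4 ml of medium, strain, and count. Pellet for five minutes at 200 × g and slow-freeze as before, one well to a vial.

This advice has a small evidence base and carries no dependable fold gain, so try it against collagenase on sister wells of each line first. Thaw each vial into triplicate wells of fresh mesenchymal feeders. At about day 12, average the alkaline phosphatase-positive colonies that look undifferentiated and divide by the share of the original well each received. Bank with whichever yields more. Check pluripotency markers and karyotype too, because single-cell handling can favor abnormal clones and long-term quality remains unestablished.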